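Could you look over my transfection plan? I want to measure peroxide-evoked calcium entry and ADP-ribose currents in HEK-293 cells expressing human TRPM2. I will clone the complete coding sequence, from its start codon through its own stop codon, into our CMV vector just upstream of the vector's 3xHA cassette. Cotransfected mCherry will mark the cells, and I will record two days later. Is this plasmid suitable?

Recordings reflect the protein that the cells actually translate. When 3xHA is fused to human TRPM2's C terminus, the channel reaches the HEK-293 surface but barely responds to H2O2 and gives small ADP-ribose currents. That situation calls for one HA copy followed by a stop, checked against untagged channel with both stimuli.

Your insert keeps its own stop codon, so the cassette is never translated and your channel is untagged. Sequence the clone as usual, include mock-transfected cells, and go ahead with this plasmid.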